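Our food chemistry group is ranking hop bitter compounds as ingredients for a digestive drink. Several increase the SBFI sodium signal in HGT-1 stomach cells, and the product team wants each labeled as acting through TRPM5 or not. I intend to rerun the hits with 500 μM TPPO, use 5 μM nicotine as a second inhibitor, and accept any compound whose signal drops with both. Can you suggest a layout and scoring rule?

That rule could discard your real hits. TPPO at 500 μM lifts this line's signal about as far as 3 mM caffeine does. Even caffeine, which loses most of its effect when TRPM5 is silenced, looks twice as strong with TPPO. Nicotine lowers resting sodium, so it can imitate inhibition. Score the compounds by knockdown instead.

1. Plate mock, non-targeting and TRPM5-silenced cells, checking transcripts by qPCR. Silence TRPM4 separately if it interests you, because its blocker 9-phenanthrol interferes spectrally with SBFI.
2. Within each group, assign six wells to vehicle and six to each compound. Run at least four independent transfections.
3. Follow the 340/380 nm ratio at 500 nm emission at five-minute intervals, scoring at 30 minutes.
4. Divide each compound's ratio by its group's vehicle ratio and subtract one. Accept compounds for which 1 − response(silenced)/response(control) is reproducibly positive.
5. Verify that their signals disappear without extracellular sodium.

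Lower TPPO doses might behave better, but titrate them alone first. Measure proton secretion before making digestive claims, since silencing affects it much less.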